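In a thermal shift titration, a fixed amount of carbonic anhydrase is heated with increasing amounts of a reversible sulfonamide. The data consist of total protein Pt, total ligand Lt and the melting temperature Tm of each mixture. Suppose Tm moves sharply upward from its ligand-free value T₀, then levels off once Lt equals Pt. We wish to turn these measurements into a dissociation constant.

Define Ku = [U]/[N] and Kd = [N][L]/[NL] for unfolded protein U, free native protein N and free ligand L. Ku follows from T₀ and the unfolding enthalpy and heat capacity change.

At Tm, [U] = Pt/2. Hence [N] = Pt/(2Ku), [NL] = (Ku − 1)Pt/(2Ku), and [L] = (Ku − 1)Kd. Summing bound and free ligand gives

Lt = (Ku − 1)[Kd + Pt/(2Ku)].

For large shifts, Kd(Tm) ≈ (Lt − Pt/2)/Ku.

Equilibrium thus requires Ku, and therefore Tm, to grow with Lt. If Tm stalls, perhaps because a picomolar complex dissociates too slowly, apparent Kd grows instead. Ten equivalents give 9.5/0.5, or nineteen, times the one-equivalent value.

Consequently, solve using only T₀ and the first saturated point, with Pt measured as active protein. Convert to the reporting temperature using the binding enthalpy.

The algebra cannot prove that this point is equilibrated, and experimental support is slight. Test it by weakening binding, moving from pH 7 to pH 5 with matching unfolding parameters. Multiply each Kd by the binding-competent fractions, 1/(1 + 10^(pKa − pH)) for sulfonamide and 1/(1 + 10^(pH − pKa)) for zinc-bound water, each with its own pKa. The resulting intrinsic constants should match within about twofold.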